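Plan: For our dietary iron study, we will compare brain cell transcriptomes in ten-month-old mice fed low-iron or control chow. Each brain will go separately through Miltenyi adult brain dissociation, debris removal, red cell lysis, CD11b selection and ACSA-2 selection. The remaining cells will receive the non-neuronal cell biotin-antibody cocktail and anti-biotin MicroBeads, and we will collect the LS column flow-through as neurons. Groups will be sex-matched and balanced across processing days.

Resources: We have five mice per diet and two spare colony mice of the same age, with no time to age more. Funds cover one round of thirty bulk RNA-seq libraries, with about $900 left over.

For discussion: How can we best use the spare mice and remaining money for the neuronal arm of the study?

Our neuronal fraction is defined only by its failure to stick to a column. Microglia and astrocytes are positively selected, but the final flow-through will hold anything the antibodies miss. Neurons in a ten-month-old brain have long processes and survive dissociation poorly, so even efficient depletion could leave us with few neurons among ependymal cells, choroid plexus cells, residual vascular cells and debris. Results differ between labs, however, and some obtain quite pure neurons this way.

Sex and processing day are balanced, and each brain is a separate replicate, so we have no design problem there to spend money on. Adding the spare mice to the comparison would not help, since they have not had the study diets. Red cell lysis and debris removal should clean up the suspension, but neither establishes what the surviving cells are. Good viability and RNA quality would not establish that either, because healthy contaminants would pass both checks.

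Identity matters especially for iron. Choroid plexus, endothelium and oligodendrocytes all handle it actively, so they could give us a convincing diet response that we would wrongly assign to neurons. Our thirty libraries cover exactly three fractions from ten mice, and by the time sequencing exposed the problem, the brains would be gone. We cannot be sure the fraction will fail, but the risk is high enough that we should find out first.

We should put both spare mice through the full protocol before touching the study animals, saving a little undissociated tissue as a reference, and spend the money on RNA measurement and a small qPCR panel. Snap25 and Rbfox3 would report neurons, with Aqp4, Cx3cr1, Plp1, Cldn5, Pdgfrb, Foxj1 and Ttr covering the likely alternatives. Merely detecting neuronal RNA will not do, since broken neurons release plenty. In both mice we should require enough RNA for a library, neuronal markers enriched over the reference, and the other markers clearly depleted. Two animals should be enough to expose a gross failure.

If the fraction passes, we proceed as written. If it fails, we should freeze a matched piece of cortex from each study brain before dissociation and use those ten libraries on it, reporting the results as tissue expression and giving up the claim that they are specific to neurons.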